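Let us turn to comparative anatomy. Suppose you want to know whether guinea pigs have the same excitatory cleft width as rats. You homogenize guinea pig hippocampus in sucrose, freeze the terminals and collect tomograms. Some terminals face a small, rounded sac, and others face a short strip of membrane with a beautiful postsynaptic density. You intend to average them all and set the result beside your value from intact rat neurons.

Those short strips have free edges, so the postsynaptic compartment has torn open. Such clefts can reach roughly 40 nm where intact ones measure 31, however beautiful the density. You could mistake that extra 30% for evolution. Closed sacs tend to stay near native spacing, around 32 nm, which makes them your internal control. So trace each membrane in three dimensions, set ambiguous cases aside, and average open and sealed contacts separately within every preparation. These expectations rest on limited rat evidence, so check your sealed contacts against intact guinea pig synapses.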